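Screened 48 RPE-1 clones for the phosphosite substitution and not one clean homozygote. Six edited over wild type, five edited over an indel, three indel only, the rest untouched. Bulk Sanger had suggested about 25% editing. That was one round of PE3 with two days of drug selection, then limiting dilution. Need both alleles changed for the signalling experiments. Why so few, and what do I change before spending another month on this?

Your clones carry the edit on only 11 of 96 alleles, about 11%. If alleles edit independently, that predicts fewer than one homozygote in 48, so zero is unsurprising. Bulk Sanger probably overestimated editing, and PE3 spoiled nearly as many alleles as it edited.

I would re-edit two of the six edited over wild type clones, since each needs only one more conversion. Drop the ordinary nicking guide, or use a PE3b guide specific to the edited sequence, provided the edit stops the pegRNA renicking that allele. Search both NGG and NAG PAMs for that guide. SpCas9 recognises NAG weakly but sometimes well enough, so check in the pool that it beats the pegRNA alone. Use PEmax with an epegRNA and transient MLH1dn, because mismatch repair in RPE-1 suppresses small substitutions.

Transfect twice, about a week apart, and amplicon sequence the pool before cloning. The baseline is now 50%, so 60% edited reads suggests about 20% homozygotes, and 48 clones is plenty. If it barely moves, test a few new pegRNAs with silent changes beside the edit and in the PAM first.

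Resample the pool two weeks later. A drift back towards 50% suggests homozygotes are less fit, in which case use an inducible mutant rescue with the endogenous protein depleted.

Confirm final clones with long-range PCR and copy number, since a deleted allele can mimic homozygosity. Keep two or three, plus untouched clones as signalling controls.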